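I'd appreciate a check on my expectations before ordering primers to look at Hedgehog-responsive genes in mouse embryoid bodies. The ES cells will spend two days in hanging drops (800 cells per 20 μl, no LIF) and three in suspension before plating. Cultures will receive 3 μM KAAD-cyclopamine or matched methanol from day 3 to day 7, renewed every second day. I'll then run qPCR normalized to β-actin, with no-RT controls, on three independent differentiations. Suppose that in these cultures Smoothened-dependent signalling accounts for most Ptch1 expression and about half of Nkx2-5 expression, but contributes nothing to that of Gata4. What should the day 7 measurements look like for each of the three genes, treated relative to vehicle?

KAAD-cyclopamine inhibits Smoothened, and 3 μM for four days should give a near-complete block, with ample time for existing transcripts to decay. Each gene should therefore lose its Smoothened-dependent share. Could slower growth or cell death mimic this? Simply having fewer cells is corrected by β-actin normalization. Distorting the ratios would take selective loss or a substantial change in differentiation, which nothing here suggests, and broad loss of cardiac or endodermal cells would also lower Gata4.

Relative to vehicle at day 7, expect **Ptch1 to fall strongly to a low residual level, Nkx2-5 to fall to roughly half (about one cycle later after normalization), and Gata4 to stay unchanged.**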